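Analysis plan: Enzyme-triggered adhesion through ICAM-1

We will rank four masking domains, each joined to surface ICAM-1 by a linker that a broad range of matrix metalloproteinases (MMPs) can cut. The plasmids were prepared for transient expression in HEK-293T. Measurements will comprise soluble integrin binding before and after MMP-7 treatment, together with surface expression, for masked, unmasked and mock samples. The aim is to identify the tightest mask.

Rankings will use cells with MMP-2, -11, -15, -16 and -17 knocked out, because parental HEK-293T expresses these enzymes and can unmask nearly everything unaided. Marimastat-treated cultures will not substitute, since inhibition leaves background that deletion can remove.

After normalization to expression, leak will equal (undigested − mock)/(unmasked − mock). Each candidate should match its control bearing an equal-length 3C protease linker and regain roughly unmasked binding after digestion. Because evidence is sparse and inconsistent across laboratories, we will verify the knockout's benefit against parental cells.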